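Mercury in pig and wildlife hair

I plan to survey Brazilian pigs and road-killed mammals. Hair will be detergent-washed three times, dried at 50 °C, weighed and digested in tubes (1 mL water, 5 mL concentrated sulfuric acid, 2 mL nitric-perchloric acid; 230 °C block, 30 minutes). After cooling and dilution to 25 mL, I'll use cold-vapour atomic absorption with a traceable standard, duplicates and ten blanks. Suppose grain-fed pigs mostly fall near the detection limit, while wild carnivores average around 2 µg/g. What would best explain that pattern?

Let's first ask whether we could have created this gap in the tubes. Mercury is volatile, and 230 °C sounds alarming. However, nitric and perchloric acids in sulfuric acid destroy keratin and hold mercury as nonvolatile Hg(II), while drying at 50 °C should leave hair-bound methylmercury in place. To explain the pattern, we would have to lose nearly all the mercury from pig hair while retaining it from carnivore hair. Both are keratin treated identically, so that is implausible. A certified hair sample would quantify any modest recovery bias.

Next, we might suspect dirt on the road-killed animals. Three washes remove most loose material, and ordinary soil contains roughly a tenth of a microgram per gram or less. Residual dust could hardly supply 2 µg/g, although animals from gold-mining areas would deserve a separate look.

Now we draw the two food chains. Grain takes up little mercury, so pigs eating it receive very little. Carnivores eat animals that have already accumulated methylmercury, particularly where fish or other aquatic prey enter the web. They absorb it efficiently, eliminate it slowly and bind it to sulfur in growing hair.

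Our best explanation is therefore dietary exposure, with methylmercury biomagnifying through the food web. The pigs' low readings are credible, and about 2 µg/g is plausible for predators without a local pollution source. We have measured total mercury, so its chemical form remains an inference, but we would expect wild herbivores to lie nearer the pigs and fish-eaters to rank highest.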